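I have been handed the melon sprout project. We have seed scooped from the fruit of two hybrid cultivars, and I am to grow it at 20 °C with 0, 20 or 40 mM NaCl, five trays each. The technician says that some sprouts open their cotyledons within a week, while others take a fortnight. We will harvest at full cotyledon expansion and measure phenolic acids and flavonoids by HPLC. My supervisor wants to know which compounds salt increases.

Most people would put all of a tray's picks in one bag, since they look alike. But sprouts ready a week apart can differ severalfold in some phenolics, more than this much salt changes them, and they can respond differently. If salt slows germination, my bag would also hold more late tissue, which could pass for induction.

So I will keep two cohorts. First I will germinate about 200 seeds per lot to set harvest windows, starting from days 6 and 14 and allowing a day or two extra in salt. I must sow enough for each tray's smaller cohort to give 0.1 g dry.

Each time, I will take only fully expanded sprouts, counting and excluding overgrown ones. I will sample the same organs, measure shoots and roots, and count, weigh and freeze-dry each cohort separately.

For each compound and class, I will fit salt × cohort × cultivar with tray random, then report salt effects within cohorts alongside cohort shares. The evidence for this pattern is narrow, so my own lots must show me its direction.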